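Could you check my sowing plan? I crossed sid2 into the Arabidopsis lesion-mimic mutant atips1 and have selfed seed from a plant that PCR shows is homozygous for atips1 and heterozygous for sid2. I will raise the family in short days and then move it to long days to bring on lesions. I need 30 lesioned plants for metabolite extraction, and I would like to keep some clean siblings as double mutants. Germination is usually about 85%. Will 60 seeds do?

In atips1, one defective copy of SID2 is enough to prevent lesions, although sid2 is normally recessive. Expect three clean plants for every lesioned one. Your 60 seeds would give about 13 lesioned plants, where recessive suppression would predict 38.

1. Establish what heterozygotes do in your chamber, because this changes the yield threefold. Induce a small batch, genotype it, and examine the atips1 plants carrying one sid2 allele. If they stay clean while atips1 controls form lesions, plan for dominant suppression.

2. Calculate the lesioned fraction as p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two sid2 alleles. With a = 1 and b = c = 0, p is 0.25. Use that value if you cannot wait for the check.

3. Choose N so that Np − 2√(Np(1−p)) is at least 30, for about 97.5% confidence. This takes 165 plants, so sow about 195 seeds.

4. Grow both single mutants alongside, matching light, day length and age at transfer. Later induction gives fewer lesions in atips1.

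5. Test the lesioned-to-clean counts against both 3:1 and 1:3 by chi-square, and genotype plants from each class. Lesioned plants should have two functional SID2 copies. If the atips1 controls respond reliably, do not dismiss the clean majority as escapes.

6. Genotype every plant you keep as a double mutant. Only a third of the clean plants will qualify. The others are heterozygotes and will produce some lesioned offspring.

The evidence for dominance rests on one allele combination, so the first step matters especially if your alleles differ or your induction is stronger. Heterozygotes may fall below a salicylic acid threshold for cell death, but that explanation is unproven.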